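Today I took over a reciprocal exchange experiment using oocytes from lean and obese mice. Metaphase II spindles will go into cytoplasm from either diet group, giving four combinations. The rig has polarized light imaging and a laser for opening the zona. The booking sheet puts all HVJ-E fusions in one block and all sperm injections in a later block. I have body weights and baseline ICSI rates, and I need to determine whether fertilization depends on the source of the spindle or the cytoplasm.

Running this as booked could make a handling artefact look like a diet effect. Whatever optics I use, aspiration and HVJ-E fusion can release metaphase arrest. Eggs awaiting the injection block could resume meiosis without sperm, and whichever combination I built first would wait longest.

The essential change is to fertilize each recipient before exchanging its spindle, then finish at once. Simply reversing the two blocks would introduce a delay after ICSI, whose effect is unknown. I'll rotate small batches through the four combinations.

For each batch, I locate the recipient spindles and inject well clear of them. The eggs go straight into cytochalasin B at 1.2 µg/mL for 5–10 minutes, after which I remove their spindles using a 15 µm bore.

Next I draw up a donor spindle using a 12 µm bore. Stray cytoplasm would blur my comparison, so I trim it in five parts 10% polyvinylpyrrolidone, three parts serum substitute, and two parts cytochalasin medium. I ease the cytoplasm out of the tip and swing it away, one side at a time, preserving the membrane.

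Half of the karyoplast then immediately gets 40–60 seconds in HVJ-E. I tuck it beneath the zona and maintain membrane contact for 3–5 minutes. After fusion I rinse thoroughly before culture, because lingering cytochalasin can stop the second polar body from emerging.

For each combination, I divide zygotes with two pronuclei and a second polar body by all eggs reconstructed. Exchanges within a diet group should come close to that group's ICSI-only controls. Measuring carryover by digital PCR, as donor copies over total mitochondrial copies, would require distinguishable mitochondrial genotypes.

The benefit has not been consistent between laboratories, and the mechanism rests on qualitative staining. Before committing, I'll run both orders side by side with about 80 eggs each, matched for time since hCG. I'll also stain tubulin and DNA in spare transfer-first eggs just before ICSI, looking for anaphase.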